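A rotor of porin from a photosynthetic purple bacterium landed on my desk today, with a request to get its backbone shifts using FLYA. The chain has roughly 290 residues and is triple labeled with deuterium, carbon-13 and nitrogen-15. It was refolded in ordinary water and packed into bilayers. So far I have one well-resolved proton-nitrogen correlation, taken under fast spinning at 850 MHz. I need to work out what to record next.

My instinct is to queue the usual six 3Ds for matching CA, CO and CB. But those carbons are grouped only by their common amide peak. With this many residues, amides will coincide, and each carbon shift will suggest several neighbors. I could end up with three quarters of the chain unassigned.

So an additional pair goes into the schedule now. I will take (H)CANH first, then briefly test the longer transfers. Given adequate sensitivity, I want the 4Ds, (H)COCANH and (H)(CO)CACONH, probably with nonuniform sampling, because each link would rest on two carbons known to belong together. My alternative is (H)N(CA)(CO)NH with (H)N(CO)(CA)NH, two 3Ds that give the preceding and following nitrogen without carbon matching.

With either pair I can hope for about half the chain, and piling on more experiments is unlikely to add much. That estimate has little evidence behind it, so I will feed FLYA different subsets of the peak lists to find my own plateau. Then I will verify each automated stretch in the spectra and extend it by hand.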